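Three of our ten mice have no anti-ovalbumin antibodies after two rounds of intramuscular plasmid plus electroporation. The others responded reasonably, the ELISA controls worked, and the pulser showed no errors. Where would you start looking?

I'd start with delivery in those three mice. Mouse muscles are small enough that an injection can leak, pass through or miss the electrode field, and an error-free pulse says nothing about where the DNA went. Check whether they share an operator, cage, DNA aliquot or position in the session, and look for unusual voltage or impedance readings.

They could also be slow or weak responders, especially if bled early. Retest from a 1:50 dilution alongside preimmune serum and a responder, ideally with a fresh bleed two to three weeks after the boost. Use total IgG detection, since a single subclass can mislead. Low titers suggest ordinary variation, while completely flat curves beside strong responders favor failed delivery. The fresh bleed also catches sample mix-ups.

If they stay negative and your protocol allows, give a carefully placed third dose and analyze them separately. Seroconversion would show that they can respond, though it wouldn't prove the earlier doses missed.

Before the next cohort, practice with dye on cadavers. For tibialis, inject 25 to 30 µL slowly along the muscle, use a tubing sleeve as a needle depth stop, and pulse promptly with the electrodes bracketing the site. If failures persist, add a little luciferase plasmid and image at two days to spot missed deliveries.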